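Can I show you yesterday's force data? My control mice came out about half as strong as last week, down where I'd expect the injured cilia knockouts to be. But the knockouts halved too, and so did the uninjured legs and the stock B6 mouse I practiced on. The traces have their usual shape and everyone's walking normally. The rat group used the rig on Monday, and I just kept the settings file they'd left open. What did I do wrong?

Most likely you recorded with the rat group's force calibration or gain. When everything halves, including uninjured legs and a stock mouse, and the traces keep their shape, it points to a scaling error. Your mice are probably fine, and the data may well be recoverable.

Save a copy of their settings and your raw files before changing anything, then work through these:

1. Compare yesterday's settings with last week's. Look at the transducer model, force range, calibration factor, units and, if you record torque, lever arm length. A roughly twofold difference is your likely culprit.
2. Hang a known weight on the transducer and read it under both files. A 10 g weight should give 98 mN. If theirs reads half and yours reads correctly, you have your answer. If both are wrong, ask whether they swapped the transducer or arm or moved a hardware gain switch, then recalibrate.
3. If both read correctly, compare stimulation current, pulse width, frequency and train duration, plus resting length or foot angle. Submaximal current can also give small traces of normal shape. Restore your values and test a stock mouse, raising the current until twitch force plateaus. If it is still weak, try fresh electrodes and leads.

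If it was purely scaling, multiply yesterday's forces by the correction factor measured with two or three weights spanning your range, rather than assuming it is exactly two. Note the correction in your records and check that the uninjured legs land in their usual range.

If stimulation or muscle length was wrong, you can't rescale, because the muscles really did produce less force. Repeat the measurements after a couple of days' rest if your protocol allows, testing both genotypes together and recording the new day after injury.

For next time, keep a read-only mouse settings file and hang a weight at the start of each session. It takes two minutes and is well worth it on a shared rig.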